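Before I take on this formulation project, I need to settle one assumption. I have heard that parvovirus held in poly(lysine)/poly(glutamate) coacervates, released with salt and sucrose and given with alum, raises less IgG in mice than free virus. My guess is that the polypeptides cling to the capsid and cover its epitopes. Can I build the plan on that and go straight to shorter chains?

I can plan on the deficit, but masking is only one possible cause. Lower binding IgG is established for unheated porcine parvovirus in partly dissolved coacervates of 400-residue chains, given intramuscularly with aluminum hydroxide to BALB/c mice. The polypeptides might instead compete for alum, the salt and sucrose might impair the alum, or surviving droplets might withhold antigen. New chains could leave the real trouble untouched.

My most useful addition is therefore a group given free antigen in the same release solution. I will run it beside free antigen in buffer, coacervate-derived antigen and polypeptides alone, all unheated, at matched antigen and alum doses.

Ahead of injection, I will check for droplets by microscopy at the dosing concentration. Infectivity cannot do that job, since 0.5 M NaCl with 1 M sucrose gives roughly the titer of 2 M NaCl without dissolving everything.

Then I will titrate the sera against native antigen and report geometric mean titer ratios, coacervate over each free-antigen control, with confidence intervals.

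Given a deficit, I will test how equal amounts of antigen bind alum in three media: buffer, release solution, and release solution with polypeptides. I will spin down the alum and take 1 − (supernatant antigen / total antigen) as the fraction bound, with alum-free blanks to account for sedimenting droplets.

If the solution by itself depresses binding or IgG, dilution or exchange is the first thing to try, provided droplets do not re-form at lower salt. If it does not, I will try taking out the polypeptides before alum goes in, tracking antigen loss. Shorter or charge-patterned chains remain an option for easier release, but shortening can cost the heat stability I want. Only an antibody response will confirm a remedy.

I will hold off on new polymers and storage work until the controlled immunization is read.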